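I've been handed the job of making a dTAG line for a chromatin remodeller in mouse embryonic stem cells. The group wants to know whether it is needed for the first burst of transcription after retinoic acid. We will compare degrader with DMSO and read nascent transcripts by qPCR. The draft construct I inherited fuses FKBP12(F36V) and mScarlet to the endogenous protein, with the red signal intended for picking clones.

My answer depends on the DMSO cells being normal, just as it would with auxin. If mScarlet partly disables the remodeller, the burst could already be blunted, and perfect degradation might change nothing further. I don't need live imaging, so I'll fuse only a linker, the degron and HA. That means selecting with a separately expressed marker, genotyping clones and blotting for HA. The smaller tag could still hurt, so I'll run the untagged parent, with and without degrader, in the same burst assay before trusting a negative result.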